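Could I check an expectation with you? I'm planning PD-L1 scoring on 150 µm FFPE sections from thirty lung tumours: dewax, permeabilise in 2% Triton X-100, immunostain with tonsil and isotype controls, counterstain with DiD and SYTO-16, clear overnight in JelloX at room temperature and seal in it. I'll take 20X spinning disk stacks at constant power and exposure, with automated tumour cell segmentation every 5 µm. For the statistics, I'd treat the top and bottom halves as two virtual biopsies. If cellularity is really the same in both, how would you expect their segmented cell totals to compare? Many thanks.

Tissue scatters light because its proteins, lipids and water have different refractive indices. Paraffin processing and Triton remove much of the lipid, and the clearing medium replaces the water with something closer in index to the remaining protein. Over 150 µm, overnight is ample for that exchange, and sealing in the same medium keeps the section clear while you image.

What I'd ask is whether enough scattering remains to blur the deeper planes, since a spinning disk loses contrast in thick, cloudy samples and you aren't raising the power with depth. To lower the count, though, it would have to make nuclei merge or drop below detection. Tumour nuclei are roughly 10 µm across, a 20X objective resolves about a micrometre or better laterally, and the centres of your two halves are only 75 µm apart. In uncleared tissue I'd expect a real deficit at the bottom. In a cleared section this thin, deep nuclei may be a little dimmer, but they should still segment readily. Sampling every 5 µm will catch many nuclei in more than one plane, but it does so equally in both halves.

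So I'd expect the totals to be about the same, with a bottom-to-top ratio close to 1. Individual tumours will differ a little in either direction, but across the thirty, halves of equal thickness should give you comparable denominators for PD-L1 scoring.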